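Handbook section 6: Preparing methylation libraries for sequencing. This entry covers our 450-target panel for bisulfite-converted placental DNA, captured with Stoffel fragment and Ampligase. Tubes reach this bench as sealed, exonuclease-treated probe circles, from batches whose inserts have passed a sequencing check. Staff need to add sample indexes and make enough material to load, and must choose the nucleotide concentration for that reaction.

Most people would reach for a standard PCR mix, which is right here.

1. Confirm that capture is finished. Extra dNTP can reduce inserts during gap filling, where 5–50 nM is a starting point. Labs disagree about that, so titrate when developing a capture. These circles are already sealed, so their contents are fixed.
2. Use 200 µM of each dNTP, because exponential amplification needs a large supply.
3. Run the fewest cycles that give enough library, to limit duplicates.
4. Check product size to confirm that the insert-containing circles amplified.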